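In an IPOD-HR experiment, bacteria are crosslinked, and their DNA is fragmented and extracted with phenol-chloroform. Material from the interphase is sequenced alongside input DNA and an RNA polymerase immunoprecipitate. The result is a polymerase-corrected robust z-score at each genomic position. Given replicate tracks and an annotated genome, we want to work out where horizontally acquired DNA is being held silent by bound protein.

Begin with what is measured. The uncorrected signal is log2(interphase/input), which reports recovery in one layer. Binding raises it only if the complex collects there. A complex recovered less efficiently than typical DNA lowers it. Such complexes probably partition elsewhere, although that mechanism is unproven.

It follows that a silencer coating kilobases can produce either a plateau or a trough. H-NS gives plateaus in *Escherichia coli*. In *Vibrio cholerae*, its AT-rich territory often lies in troughs, while plateaus are GC-richer and enriched for metabolic genes. No enrichment threshold recovers a trough, so the search must cover both signs.

1. Smooth the scores over 256 bp and 512 bp windows.
2. Seed domains where the 512 bp track's median over at least 1,024 bp exceeds the 256 bp track's 90th percentile, or its 75th for loose calls. These are conventional starting values. Extend while the median remains above threshold, stopping at zero crossings.
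3. Multiply the scores by −1, recompute the percentiles and repeat, keeping the classes separate.

Now consider what else lowers a score. Subtracting polymerase signal can push highly transcribed genes below zero, and poor mapping makes ratios unreliable. Two filters follow.

4. Accept negative domains only if they are depleted relative to input before subtraction.
5. For both classes, require low polymerase occupancy or expression, replicate agreement and adequate uniquely mapped input. Treat poorly mapped repeats as missing.

Finally, sign alone cannot identify a protein, so independent evidence is needed.

6. Before filtering on composition, compare each class with the remaining genome for AT content, mobile elements and known binding sites, using length-preserving permutations. Inspect the sign of known silenced islands.
7. If a silencer deletion exists, look for increased polymerase occupancy and transcripts within each wild-type domain, since only some may respond. Losing a protein that causes depletion should raise the score.

Domains remain candidates until binding or deletion data support them.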